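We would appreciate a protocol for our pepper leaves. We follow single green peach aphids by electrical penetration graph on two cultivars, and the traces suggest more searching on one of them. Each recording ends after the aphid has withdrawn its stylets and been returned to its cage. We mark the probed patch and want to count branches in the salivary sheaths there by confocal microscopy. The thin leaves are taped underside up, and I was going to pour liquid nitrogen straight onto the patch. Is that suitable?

Yes, pour straight onto the patch. The direction matters when an aphid is still feeding and its stylets must remain as a marker. A direct stream then tends to carry off the insect and pull them out, which is why one hangs it beneath the leaf and pours from above. Your aphids are back in their cage before freezing. The sheaths are hardened saliva within the tissue, so the stream cannot pull them out, and your present mounting will do.

1. Photograph the patch against the vein pattern, since ethanol may dissolve ink. Give the leaf the same code as its trace.
2. Chill 95% ethanol on dry ice, and have powdered dry ice ready. Work with good ventilation, eye protection and cryogenic gloves.
3. Pour liquid nitrogen onto the exposed underside until the patch is frozen through.
4. Bury the area in the powder immediately to prevent thawing, and cut it off into the cold ethanol. Leave the cap loose so that gas can escape.
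5. Hold it at −78.5 °C for two days or more, followed by a day or more at −20 °C. Bring it gradually to room temperature in an insulated box.
6. Relocate the patch under a stereomicroscope, keeping it wet with ethanol. Trim it with a generous margin, so that you do not cut through sideways branches.
7. Stain the sheaths, for example with acid fuchsin. Work out staining and clearing times on spare probed leaves of both cultivars.
8. Collect confocal stacks through the full depth of each sheath, and count branches without knowing the cultivar. Flag any track that you cannot follow to its end.

Compare cultivars using each aphid's patch as one replicate, and allow for the total probing time in its trace. The sheaths accumulate throughout probing, which suits your question about how much searching took place.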